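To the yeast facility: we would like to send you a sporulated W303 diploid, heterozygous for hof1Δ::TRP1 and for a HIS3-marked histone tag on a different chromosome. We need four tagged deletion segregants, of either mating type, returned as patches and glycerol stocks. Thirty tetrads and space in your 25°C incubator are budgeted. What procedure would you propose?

Linkage won't limit the yield, because the two loci lie on separate chromosomes.

Your order does, however, leave a sick mutant to our default growth conditions. Defaults suit healthy strains, and a temperature is only known to be permissive on the medium where it was tried. Our default is YPD, on which we would use up your thirty tetrads and have no deletion strain to return.

In W303, hof1Δ spores die on rich plates at 25°C, although most survive on synthetic glucose plates, a difference that remains unexplained. We therefore propose dissecting onto synthetic complete agar with 2% glucose and all supplements, so that the wild-type sisters grow as controls. After about four to seven days at 25°C, we should see similar numbers of small mutant and larger wild-type colonies. We will score markers, patch and grow the glycerol stocks in synthetic media at the same temperature. Please revive them on synthetic complete at 25°C as well.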